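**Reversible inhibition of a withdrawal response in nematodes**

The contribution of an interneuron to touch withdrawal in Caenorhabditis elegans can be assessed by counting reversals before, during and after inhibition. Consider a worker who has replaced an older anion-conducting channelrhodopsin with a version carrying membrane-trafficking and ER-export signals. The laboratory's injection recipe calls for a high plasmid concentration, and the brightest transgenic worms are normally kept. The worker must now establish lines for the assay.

Begin with less plasmid, and keep dimmer lines too. An opsin that reaches the surface more efficiently needs less expression, and the old dose may disturb withdrawal before illumination. Evidence for this defect comes from fly larvae, so it must be checked in worms. Compare dark-reared, retinal-fed animals with non-transgenic and no-retinal controls first, because even impaired lines can respond to light. If withdrawal is abnormal, exclude stray light and lower expression. Raise expression only when the baseline is normal and silencing is too weak.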